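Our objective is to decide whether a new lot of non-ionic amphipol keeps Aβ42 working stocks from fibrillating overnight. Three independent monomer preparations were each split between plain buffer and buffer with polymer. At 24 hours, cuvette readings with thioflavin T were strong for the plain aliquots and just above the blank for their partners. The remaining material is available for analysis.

Converting these readings directly to percent inhibition could certify fibril-rich stocks as protected. Amphipol can let monomer form abundant fibrils with minimal fluorescence, possibly by sheathing them against the dye. It does keep oligomers previously assembled in detergent fibril-free, but the readings hardly differ. We will therefore compare each pair at matched times by negative-stain electron microscopy, inspecting multiple fields and a polymer blank. Inhibition will be claimed only if fibrils are clearly depleted. If they remain plentiful, we will report that the dye underestimates them.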